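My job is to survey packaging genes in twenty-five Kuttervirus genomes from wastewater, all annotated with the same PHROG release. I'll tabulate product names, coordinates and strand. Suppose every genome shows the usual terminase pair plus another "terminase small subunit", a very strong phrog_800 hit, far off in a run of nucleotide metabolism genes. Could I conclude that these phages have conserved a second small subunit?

All those observations would get their meaning from a single source. If one reference entry is misnamed, everything that resembles it receives the same wrong name, and counting the copies adds no support. Nor does a better score, which only measures the resemblance.

So my twenty-five annotations would amount to one naming decision about phrog_800. I'd have shown that the family is conserved, and might then build a story about unusual packaging around a gene that does something else. Position alone wouldn't disprove the name, since phage genomes are mosaic.

For this family, though, there is a third line of evidence: the protein matches deoxynucleoside kinase structures. Together with the doubled role and the neighbours, that makes the September 2021 label probably wrong. I'll run these profiles against pdb70, looking for probability above 80%, E-value below 1e-3 and broad coverage. If that holds, I'll report a conserved putative deoxynucleoside kinase, with the ordinary pair accounting for the terminase in each genome. I'll keep the original label and release on record, and say that the activity and exact substrate remain inferred.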